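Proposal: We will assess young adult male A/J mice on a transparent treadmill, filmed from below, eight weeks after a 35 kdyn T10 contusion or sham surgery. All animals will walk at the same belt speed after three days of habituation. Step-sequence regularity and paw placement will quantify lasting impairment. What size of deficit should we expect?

Review: Unequal walking speed is the customary objection to gait comparisons, and the fixed belt removes it. My concern is the assumption that this particular stock starts out normal. Whatever a strain already lacks can make an intervention look inert. A host-directed antiviral, for instance, can work in ordinary cells yet fail in mice without interferon receptors, possibly because it depends on that immune pathway.

Here the contusion may have little orderly stepping to disrupt. On the CatWalk walkway, uninjured A/J mice show roughly 50% regularity and abnormal print position, probably explaining why those measures miss mild injury. I suspect that you too would see little difference and underestimate the damage, although a moving belt may change the picture.

Please pilot sham and injured A/J mice on your treadmill at eight weeks, alongside Basso open-field scores. Include the measures that reveal their deficit on the walkway: chiefly girdle support, or time on the forepaws alone or hindpaws alone, and secondarily four-paw support. Demote any outcome on which shams resemble injured animals. If girdle support separates them, make it primary and allow about 16 × (SD/difference)² mice per group.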